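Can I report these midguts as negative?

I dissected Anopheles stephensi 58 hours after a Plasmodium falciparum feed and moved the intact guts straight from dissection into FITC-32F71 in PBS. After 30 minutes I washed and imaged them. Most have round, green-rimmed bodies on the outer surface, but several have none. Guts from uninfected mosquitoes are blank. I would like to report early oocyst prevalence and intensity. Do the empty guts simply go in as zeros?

Best answer: Yes, enter them as zeros, provided that they were intact and you searched the whole surface.

An empty gut stained with 32F71 is suspect when the tissue has been through paraformaldehyde. That treatment apparently prevents the antibody from recognising ookinetes, and fixed oocysts cannot be assumed to stain either. Your guts went directly from the mosquito into antibody, so they never met a fixative. At 58 hours you are also in the right window for early oocysts, and the rimmed bodies on the other guts show that the labelling worked.

Calculate prevalence as the number of guts with at least one oocyst divided by the number examined, and give a binomial confidence interval. For intensity, show the individual counts and state whether your mean or median includes the zeros. Parasites are usually spread unevenly among mosquitoes, so a few uninfected guts in an infected cage are ordinary. Carry on with your usual day 10 count on the remaining mosquitoes. There is no reason to change the staining.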